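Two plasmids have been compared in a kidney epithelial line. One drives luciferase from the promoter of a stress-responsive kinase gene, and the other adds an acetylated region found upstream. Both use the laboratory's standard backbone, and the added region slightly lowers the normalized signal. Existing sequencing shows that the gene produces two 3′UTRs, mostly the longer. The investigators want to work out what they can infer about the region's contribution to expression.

Rebuild both plasmids with the gene's proximal polyadenylation site in place of the backbone's SV40 site, and measure all four together. The reason follows from how light is produced.

Signal equals k × r × f, where r is transcription rate, f is the fraction cleaved and polyadenylated, and k covers stability, translation and detection. For SV40, f is approximately one and has no room to rise. Using 0 and 1 for absence and presence of the enhancer, the SV40 plasmids give A = k·r₀ and B = k·r₁. The proximal plasmids give C = k·r₀·f₀ and D = k·r₁·f₁.

Thus B/A reveals only transcription. C/A estimates f₀ and D/B estimates f₁, making (D/B)/(C/A) the change in processing. Because a reduced B enlarges this ratio by itself, also state D/C, the change in output.

Each assumption dictates a step. To have room for improvement, f₀ must be low. Locate the proximal site from 3′ end reads or annotation, taking short-isoform usage under about 30% across most cell types as a sign of weakness. For r to cancel, use the kinase promoter throughout, deliver equal molar amounts, and normalize for transfection. For k to cancel, insert only about 100 base pairs, preserving the flanking processing elements and leaving none of the SV40 site. A complete UTR would introduce stability effects. Confirm matching decay with actinomycin D and matching start sites with 5′ RACE.

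If f rises, fewer transcripts should continue uncleaved past the site. Test that prediction with linearized plasmids, DNase-treated RNA and random-primed cDNA. The qPCR ratio of downstream sequence to luciferase sequence should fall with the enhancer.

In the chromosome, transcripts that skip the proximal site can still end distally, so total mRNA and protein need not increase. Perturb the endogenous region in stressed and unstressed cells, measuring total mRNA and the long-to-total ratio. This check matters because direct evidence for the mechanism is limited and its generality is uncertain.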